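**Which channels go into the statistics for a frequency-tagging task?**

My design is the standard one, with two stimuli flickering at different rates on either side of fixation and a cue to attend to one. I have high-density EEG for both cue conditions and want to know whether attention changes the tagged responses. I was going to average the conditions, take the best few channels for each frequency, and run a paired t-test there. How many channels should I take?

**Best answer**

Use all of them, in a cluster-based permutation test. Your best channels will usually be contralateral to the stimulus, but the attention difference can be ipsilateral. Averaging conditions protects you from circularity while still potentially pointing you at the wrong hemisphere. Contralateral effects occur too, and the cost of peak selection isn't well established, so let the test cover both sides.

Skip the first 0.5 seconds and Fourier transform detrended windows holding whole cycles of both rates. Calculate |mean(F)|² from the trial coefficients F, then make an attended-minus-unattended map per person and stimulus.

Threshold the paired t-values at p < .05 and total same-sign neighbours, allowing connections over the midline. Repeat at least 1,000 times with each person's whole map randomly sign-flipped, recording the largest absolute total. Real clusters must beat that distribution's 95th percentile in magnitude, with further correction for multiple tags or measures.

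Plot the difference next to both conditions to see whether it is displaced. For alpha-band tags, check that it peaks narrowly at the tag, because spontaneous alpha also shifts with attention.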